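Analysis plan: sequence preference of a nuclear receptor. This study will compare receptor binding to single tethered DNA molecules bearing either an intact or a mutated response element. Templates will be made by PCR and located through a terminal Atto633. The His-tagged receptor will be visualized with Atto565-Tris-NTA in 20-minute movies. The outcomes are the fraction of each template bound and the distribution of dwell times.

A direct count of colocalized spots could overstate binding, understate specificity, and mix false events into the dwell times. Atto633 has been reported to attract Atto565-Tris-NTA, and such events fall exactly on DNA, where off-target subtraction cannot correct them. With true bound fraction p and independent artifact fraction a, the count gives p + (1 − p)a. Bleaching leaves a possibly sticky product, and extra distance leaves the dye accessible. We will therefore cut the dye off before adding receptor.

1. The labeled primer will carry an NdeI site about six bases from its 5′ end, and the other primer will carry biotin. We will verify that both templates are cut once, leaving the receptor footprint and flanks tethered.
2. Templates will be loaded and mapped sequentially in one field with fiducial beads. Illumination will be minimal so that later spot loss indicates cleavage.
3. Digestion will proceed with the lasers off and the stage still. A pilot will set enzyme amount and time by following spot loss to a plateau against a no-enzyme control, aiming for about 95% removal.
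4. We will wash out enzyme, fragments, and digestion buffer, then reimage, correct drift, and exclude positions that still fluoresce.
5. Recording will begin before receptor injection. Events will be assigned to saved positions within a radius chosen from our measured registration offsets.
6. Bound fractions and dwell times will be reported for each template. Similar binding to both will be considered a potentially real result.

A spare chamber will be stained after digestion to confirm that DNA remains. The evidence for dye attraction is qualitative and limited to one pair on a polystyrene-coated surface, and its persistence after bleaching is untested. We will therefore compare cut and uncut mutant DNA with both labeled receptor and free label, and omit digestion if they behave alike.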